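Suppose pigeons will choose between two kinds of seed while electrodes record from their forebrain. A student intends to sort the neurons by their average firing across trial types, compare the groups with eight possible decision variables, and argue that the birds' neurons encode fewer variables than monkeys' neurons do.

Can the best-scoring subset settle this?

Not alone. In macaque orbitofrontal data, peak adjusted mutual information, excluding two-cluster solutions, picks different variables from regression and roughly half as many. Pigeons need checking.

Is regression therefore correct?

Not necessarily. The procedures aren't like-for-like, and the true number is unknown.

What should the student do?

Ordinarily, reporting every size's best subset, with a working count from earlier evidence or regression, suffices. This argument rests on the count, so first plant known variables in realistic simulated responses and see which method recovers them.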